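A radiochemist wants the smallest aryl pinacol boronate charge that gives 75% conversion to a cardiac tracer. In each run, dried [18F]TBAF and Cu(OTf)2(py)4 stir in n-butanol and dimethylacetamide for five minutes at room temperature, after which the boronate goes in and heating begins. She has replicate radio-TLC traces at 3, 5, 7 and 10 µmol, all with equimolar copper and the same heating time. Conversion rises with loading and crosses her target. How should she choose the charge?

Counts are proportional to activity, so conversion equals product counts divided by total lane counts, after background subtraction. Averaging at each loading n gives C(n), which describes only the addition order used. When copper gets no time with fluoride before boronate arrives, C(n) can be roughly halved at small n, inflating the apparent requirement. Here, every run already gave copper and fluoride five minutes together, so that distortion is absent. She can read the curve directly and choose the smallest n for which C(n) ≥ 0.75, allowing a margin for scatter between replicates.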